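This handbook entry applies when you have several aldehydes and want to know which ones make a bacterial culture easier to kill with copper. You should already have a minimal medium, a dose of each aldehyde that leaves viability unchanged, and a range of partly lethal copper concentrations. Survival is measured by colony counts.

1. Test each aldehyde both 24 hours before copper and together with it. Timing can turn sensitization into protection, and aldehydes can need opposite schedules.
2. Give each schedule untreated, copper-only and aldehyde-only controls, because time in the medium must match.
3. Plate from undiluted through 10⁻⁶, since survival may rise or fall.
4. Calculate log10(combination / aldehyde only) − log10(copper only / untreated) per schedule and copper dose, because pooling hides reversals. Negative means sensitization, and positive means protection.
5. Repeat both schedules before rejecting a compound, since either alone can miss it.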